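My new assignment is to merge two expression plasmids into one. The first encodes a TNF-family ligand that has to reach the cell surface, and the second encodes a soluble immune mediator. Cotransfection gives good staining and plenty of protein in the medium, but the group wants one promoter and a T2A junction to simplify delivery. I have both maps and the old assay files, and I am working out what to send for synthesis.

My instinct is to put the ligand last, since T2A leaves about twenty residues on the upstream protein and the ligand binds through its C-terminal domain. But that guards against the smaller risk. A type II protein placed behind a secreted one can lose almost all its surface display, and the medium would still contain enough mediator to reassure me.

So my lead design starts with a Kozak sequence and the full-length ligand, with its signal anchor intact, no added signal peptide and no stop codon. T2A follows, and then the mediator with its own signal peptide and the final stop.

This preference rests on 4-1BBL with IL-12, and the mechanism is unsettled, so I will order the reverse arrangement too. I will transfect each alongside our two-plasmid mixture, holding total DNA mass constant. Two days later I will stain intact cells for flow cytometry and run an ELISA on the medium, dropping any design that loses a product.

An immune-cell co-culture comes next. The remnant might cost some potency, and if activity is weak I will also blot for uncleaved protein.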